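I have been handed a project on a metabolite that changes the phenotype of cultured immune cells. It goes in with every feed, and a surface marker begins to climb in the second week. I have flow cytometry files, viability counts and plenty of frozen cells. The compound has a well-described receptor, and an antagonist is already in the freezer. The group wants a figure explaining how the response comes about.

A quick antagonist figure could name the wrong active molecule. My cells have had days to turn the compound into something else, and receptor dependence would not tell me whether they did. Kynurenine is the example to remember. When it raises macrophage CD206 over nine or ten days, the aryl hydrocarbon receptor (AhR) looks responsible, but the likely mediator is quinolinate made by the cells.

First, I will compare vehicle, the compound, its candidate product and a later product at equal, tissue-relevant concentrations, reading early and late. For kynurenine, those products would be quinolinate and NAD+. A mediator should work sooner than its precursor.

Next, I will follow labeled compound through cells and medium by mass spectrometry and set my endpoints by when product appears. If the culture is mixed, I will test each cell type and transfer conditioned medium, since one may finish what another starts.

Then comes the experiment that deserves most of my effort. I need vehicle, precursor and product, each with and without a block of the converting enzyme. For kynurenine, I could inhibit kynurenine 3-monooxygenase with UPF648 or knock out kynureninase. I must confirm that product levels drop. If the precursor stops working while the product still works, conversion is required, and the blocked cells are evidently still able to respond.

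I also need a functional readout. For macrophages, I would measure T-cell proliferation, starting near five T cells per macrophage and adjusting until controls barely suppress.

Receptors come last. An agonist should mimic the product and add little on top of it, while an antagonist or knockdown should remove its effect. Quinolinate's proposed route runs through NMDA receptors, Foxo1 loss and PPARγ, though the receptor evidence is mostly pharmacological.

If no product forms, or the response survives a verified block, I will turn to direct signaling or another metabolic branch.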